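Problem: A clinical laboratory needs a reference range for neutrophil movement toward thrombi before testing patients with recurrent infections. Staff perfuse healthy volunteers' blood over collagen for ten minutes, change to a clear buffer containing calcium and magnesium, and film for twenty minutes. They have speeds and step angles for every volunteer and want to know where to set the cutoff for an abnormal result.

The usual approach is to take a low percentile of the healthy values, but these values come from cells that have lost their cue. Removing blood slows healthy neutrophils and erases their upstream preference, even with calcium and magnesium present, probably because the signal depends on continuing thrombus growth. A patient with defective chemotaxis could fall comfortably within this range.

Remedy: Collect the reference data again with whole blood flowing throughout.

1. Add 1 µM DiOC6 and 2 µg/mL Hoechst directly to hirudinated blood, and use it within three hours.
2. Perfuse at 100 s⁻¹ over fibrillar collagen coated at 0.2 mg/mL. Allow ten minutes for growth, then film for twenty at the same rate.
3. Exclude rolling cells, outline thrombi at successive times, and measure speed, angle to flow and distance to the nearest thrombus edge.
4. Confirm upstream bias, and compare each donor's distances with equally many randomly placed tracks matched in length and speed.

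Only then choose a cutoff. Expect occasional healthy donors to lack significant proximity, so that finding alone cannot establish a defect.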